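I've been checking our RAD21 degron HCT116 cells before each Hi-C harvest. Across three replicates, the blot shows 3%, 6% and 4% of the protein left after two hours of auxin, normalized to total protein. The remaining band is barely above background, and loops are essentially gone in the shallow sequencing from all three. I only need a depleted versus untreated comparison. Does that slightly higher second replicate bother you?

No, it doesn't. With a band barely above background, 3%, 6% and 4% are indistinguishable, since a small change in background subtraction can move the estimate that much. You have roughly 95% depletion each time, and the loss of loops in all three shows that it was enough for your comparison.

Keep all three replicates and go ahead with deep sequencing. Run the usual replicate concordance checks, then pool for maps and pileups at matched numbers of valid pairs between conditions, keeping the replicates separate for statistics. I'd report the depletion as greater than 90% and show the blot alongside aggregate peak analysis for each replicate, using loops called in the untreated cells.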